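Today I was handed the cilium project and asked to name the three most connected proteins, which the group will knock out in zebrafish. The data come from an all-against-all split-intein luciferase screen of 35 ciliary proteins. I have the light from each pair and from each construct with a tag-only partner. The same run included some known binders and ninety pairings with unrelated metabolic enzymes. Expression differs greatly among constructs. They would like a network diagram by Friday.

Background in these screens can rise much less than proportionally with the product of the bait and prey tag-only signals. That matters especially when I count partners, because one protein's expression affects every pair it enters. Raw light would make abundant proteins look like hubs. Dividing by the product could make scarce proteins look like hubs. I need the actual background relationship before drawing any edges.

First, I'll call the pair signal S and the controls B and P, and take base-ten logarithms. The enzyme pairings can be my presumed negatives, provided they cover the ciliary pairs' range of B × P. I'll flag anything outside it.

Second, I'll hold back twenty negatives spread over that range and fit log S = α + β·log(B × P) to the other seventy. The ciliary pairs stay out because many may really bind. Both coefficients must come from this run.

Third, every pair gets the score log S − α − β·log(B × P). A score of one means ten times its expected background.

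Fourth, I'll plot the negatives' scores against log(B × P) and look for a narrow, flat band without a bend. The fitted ones have zero slope by construction, so the held-back ones are the real check. This correction has not been tested widely, so I'll also compare raw, divided and fitted scores by ROC area, using the known binders and held-back negatives.

Fifth, I'll draw an edge wherever a score exceeds the negatives' 95th percentile, then count each protein's distinct partners. With 34 possible partners, a couple of edges could easily be chance. I'll repeat the count at a stricter cutoff and nominate the three proteins that stay on top, saying so if the order is unstable.

The legend should explain that missing edges do not exclude binding. An awkward tag orientation could hide a real hub.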